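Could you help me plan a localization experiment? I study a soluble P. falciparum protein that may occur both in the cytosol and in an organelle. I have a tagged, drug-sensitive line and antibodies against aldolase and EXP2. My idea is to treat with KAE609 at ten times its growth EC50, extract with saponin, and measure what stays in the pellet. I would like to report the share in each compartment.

Change the dose first, because yours may be ten to a hundred times too low. Growth inhibition does not measure cytosolic release, and anything left behind will count as organellar. Even a blank aldolase lane cannot exclude this, since other cytosolic proteins can need more drug to escape.

1. Grow synchronized parasites to 30–34 h in normal-sodium medium. Rings and low-sodium-adapted cells may stay sealed.
2. Verify that your saponin releases aldolase from treated cells but spares controls. Whenever aldolase persists, examine the lot and the stage before increasing the dose.
3. Expose matched aliquots to 0, 100 nM and 1 µM KAE609 for 2 h.
4. With the drug still present, add saponin to 0.05%. Wash twice in PBS and blot equal parasite equivalents.
5. Divide target/EXP2 at 1 µM by target/EXP2 in vehicle to obtain the retained share.

If retention drops between the two doses, look for a plateau with additional doses before reporting a percentage. The minimum sufficient dose is unknown. Check soluble luminal markers too, to confirm that the organelles held their contents.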